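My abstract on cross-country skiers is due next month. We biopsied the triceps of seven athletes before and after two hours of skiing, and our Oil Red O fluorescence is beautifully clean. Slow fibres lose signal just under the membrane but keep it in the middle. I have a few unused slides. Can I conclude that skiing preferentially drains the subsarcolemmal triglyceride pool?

Stain those unused slides with BODIPY 493/503 before concluding anything about location. Even immaculate Oil Red O staining tilts towards the membrane and can show an unchanged middle where lipid has actually fallen. Measure percentage stained area separately in the outer band and middle, using identical thresholds, and test whether the change over time differs between them. Evidence on this bias is still sparse, and electron microscopy offers an independent check. If the deadline comes first, report reduced peripheral staining, mention possible undetected central loss, and leave out "preferentially".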